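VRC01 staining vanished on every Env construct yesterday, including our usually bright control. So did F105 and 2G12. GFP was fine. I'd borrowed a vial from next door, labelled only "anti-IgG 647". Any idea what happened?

My best bet is that the borrowed secondary is against the wrong species. VRC01, F105 and 2G12 are all human IgG, and a vial labelled "anti-IgG" could easily be anti-mouse or anti-rabbit. Losing three different epitopes at once, even on your bright control, points to the shared detection step, and normal GFP says the transfection worked. Ask next door for the original vial or catalogue number, and restain with a known anti-human IgG (H+L or Fc-specific) Alexa Fluor 647. Use your usual dilution, or about 2 µg/mL, for 30 minutes on ice in the dark.

If it really is anti-human, it may have degraded or already been diluted, so replace it or titrate it. The other possibility is that the red laser was off, its delay was wrong, or you recorded the wrong channel. GFP is excited by the blue laser, so it would look fine regardless. Check yesterday's settings and run calibration beads.

The quickest way to separate these is to stain your bright control with 2G12 at 5 to 10 µg/mL, then split it between the borrowed secondary and a known anti-human one, keeping a secondary-only well for each. If only the known one works, the vial is at fault. If both are blank and the beads look normal in the red channel, remake the primary dilutions and staining buffer. Only if that fails would I check Env expression by blotting a lysate.

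If you can't get anti-human 647 quickly, anti-human PE will do with compensation for GFP. Fluorescent protein A or G also binds all three antibodies.

If you still have yesterday's stained cells in the fridge, especially if they were fixed, try washing them and adding the correct secondary. The primaries are probably still bound, so you may get an answer today, though I'd repeat the run for any numbers you plan to compare.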